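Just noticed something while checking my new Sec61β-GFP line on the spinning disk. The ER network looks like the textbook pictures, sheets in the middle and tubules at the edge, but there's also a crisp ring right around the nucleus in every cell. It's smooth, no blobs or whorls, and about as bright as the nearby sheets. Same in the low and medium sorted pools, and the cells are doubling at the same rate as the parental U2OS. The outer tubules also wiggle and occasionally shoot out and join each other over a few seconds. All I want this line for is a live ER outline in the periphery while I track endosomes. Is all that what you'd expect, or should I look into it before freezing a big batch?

Yes, that's all what you'd expect, and I'd go ahead and freeze the batch. The ring is the nuclear envelope, which is continuous with the ER, so Sec61β-GFP diffuses into it. It looks crisp because you're seeing the membrane edge-on, and a smooth ring about as bright as the nearby sheets is just right.

The movement is normal too. Peripheral tubules constantly wiggle, extend along microtubules and fuse with their neighbors over seconds. The warning signs of overexpression would be whorls, bright stacked membranes or a periphery dominated by sheets, and you have none of those. With normal doubling and the same appearance in both pools, there's nothing here that needs another experiment.

I'd use the low pool if it gives a clear tubule outline at your tracking frame rate, and the medium pool if it lets you use appreciably less laser power. It's worth banking both at early passage, with your routine mycoplasma test, since expression in sorted pools can drift over time.

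For the endosome movies, a few settings will help.

1. Start with a single plane in the flat periphery at about two frames per second, with exposures of 50 to 100 ms, and go faster if you lose endosomes during long runs.
2. Capture the ER at every time point, simultaneously or immediately after the endosome channel, because the tubules move enough to make an older outline misleading.
3. Set the exposure and display range for the peripheral tubules, which are much dimmer than the central sheets, and keep the cells at 37 °C, since both ER and endosome movement slow as they cool.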